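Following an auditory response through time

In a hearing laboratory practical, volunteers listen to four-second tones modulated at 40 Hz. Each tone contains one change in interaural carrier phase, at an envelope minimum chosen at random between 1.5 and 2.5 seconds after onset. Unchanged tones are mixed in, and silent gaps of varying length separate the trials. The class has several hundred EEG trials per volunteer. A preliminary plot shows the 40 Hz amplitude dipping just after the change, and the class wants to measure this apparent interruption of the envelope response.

The dip can be analyzed in the usual way, as a brief suppression of the steady-state response. Isolated phase changes are known to have this effect.

More care is needed when phase switches recur at a steady rate. They then evoke a periodic response of their own, with a harmonic that can coincide with the modulation rate and may enlarge the 40 Hz peak. That is why modulation near 80 Hz, where such harmonics are weak, gives a safer quality check in those experiments. Here each tone contains just one change. No switching rhythm exists to generate a harmonic series, and the class can proceed as follows.

1. Extract epochs from one second before the change to one second after it. Because changes occur at envelope minima, the envelopes will line up.
2. Extract control epochs around equivalent minima in the unchanged tones.
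3. Reject artifacts by the same rule in both sets, and match the trial counts.
4. Average the waveforms separately for each volunteer and trial type, preserving activity locked to the envelope.
5. Filter each average around 40 Hz, for example from 30 to 50 Hz, and take the magnitude of the analytic signal obtained with the Hilbert transform. A much narrower filter would smear the dip.
6. Express amplitude relative to a baseline from 600 to 200 milliseconds before the change, and disregard the epoch edges.
7. Average over a window chosen independently of the plot, such as the first 250 milliseconds after the change. Compare changed and unchanged tones with a paired test across volunteers.
8. Plot both time courses with confidence intervals to show the depth of the dip and its recovery.

A reliable reduction confined to the changed tones supports the class's reading that the phase change briefly disrupted the envelope response.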